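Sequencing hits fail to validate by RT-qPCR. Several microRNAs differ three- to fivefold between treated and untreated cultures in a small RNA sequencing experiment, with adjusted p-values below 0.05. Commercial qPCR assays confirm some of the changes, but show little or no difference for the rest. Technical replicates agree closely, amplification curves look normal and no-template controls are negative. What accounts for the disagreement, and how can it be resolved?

Most likely, the two methods are measuring different molecules, or sequencing overestimated some changes. Tight technical replicates and clean controls show precision, but don't establish what was amplified. I'd consider these causes in order:

- The changing species is an isomiR. Pipelines often sum all variants, whereas stem-loop assays favour one 3′ end. Recount by exact sequence and order an assay for the variant that changes.
- The hit is statistically fragile. Low counts, an outlier or selecting the biggest effects can inflate fold changes. Plot each biological replicate, distrust hits with only a few dozen reads, and check for batch effects.
- The reads come from another RNA. Some annotated miRNAs are fragments of tRNA, rRNA or snoRNA, and qPCR may also detect the unchanged parent. Check MirGeneDB, realign against these classes, and repeat qPCR on gel-purified 18 to 30 nt RNA.
- An abundant relative masks the change. Look for unchanged family members differing by one or two bases, test cross-reactivity with synthetic RNAs, and switch assays if necessary.
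- Normalisation differs. This is likelier if all the qPCR fold changes are shifted in the same direction. Use DESeq2 or TMM scaling for sequencing, and replace U6 with two or three stable miRNAs for qPCR.

The quickest way to separate these is to compare the reads behind confirmed and failed hits, checking counts, ends and alternative genomic matches against each assay's target. That takes an afternoon and no reagents.

Next, run qPCR on the very RNA that was sequenced, alongside a synthetic dilution series to confirm that your samples fall within the linear range. Agreement there, but not in fresh cultures, points to biological variation or a culture batch effect. Disagreement on the same RNA points to the assay or library preparation.

For important hits that remain unresolved, use a northern blot if abundance permits, since it separates mature RNA from longer species. Otherwise, sequence fresh biological replicates using randomised adapters and UMIs to reduce ligation and PCR bias.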